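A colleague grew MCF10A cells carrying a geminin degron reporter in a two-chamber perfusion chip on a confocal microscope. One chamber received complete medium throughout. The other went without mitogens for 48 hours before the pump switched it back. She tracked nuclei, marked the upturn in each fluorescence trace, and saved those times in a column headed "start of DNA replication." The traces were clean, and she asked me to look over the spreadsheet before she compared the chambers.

Add a delay to the times from the starved chamber, and leave the fed chamber alone. In the first cycle after starvation, MCF10A cells begin detectable EdU incorporation roughly an hour after the reporter turns upward. The upturn marks APC/C-Cdh1 inactivation, which approximately coincides with replication in cycling cells. Her column is therefore early for just one chamber, which biases the comparison however sharp the images are.

The hour rests on limited evidence, so she should label it an assumption until she has measured it on the chip. I recommended repeating the movie, perfusing EdU for 10–15 minutes while many cells are entering S phase, and fixing at once. Using her existing upturn detector, she should group cells by time from upturn to fixation in 20–30 minute bins of over 50 cells. Each chamber's delay, d, is where median EdU climbs and stays above that of reporter-low G1 cells. It should be near zero in the fed chamber. Entry after refeeding is then upturn time + d − switch time. Her present column should be renamed "APC/C-Cdh1 inactivation."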